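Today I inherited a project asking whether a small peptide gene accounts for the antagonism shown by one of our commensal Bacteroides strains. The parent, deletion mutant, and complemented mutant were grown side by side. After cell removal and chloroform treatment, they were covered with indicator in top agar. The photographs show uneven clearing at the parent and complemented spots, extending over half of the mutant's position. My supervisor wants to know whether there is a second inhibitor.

Before hunting for another gene, I need to know whether the mutant made that clearing at all. Peptides that penetrate agar badly can apparently ride along with the top agar as it spreads. Material from either neighbor could have landed there, even without a visible trail. For now, the mutant's phenotype is undecided.

Wider spacing would not settle this, since no safe distance is known. The essential change is one strain per dish. I will outline each spot before removing it, prepare blank dishes too, and pour without swirling. On duplicates I will reverse the direction and write it down, since the transport explanation is still tentative and predicts that the trails will reverse as well.

I will search the full lawn for smears and isolated holes. If the parent and complemented strain repeatedly inhibit, in whatever shape, while the mutant resembles intact blanks, this assay gives me no reason to propose a second inhibitor. If the mutant keeps inhibiting by itself, the search is justified. Holes in the blanks would mean fixing my overlays first.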